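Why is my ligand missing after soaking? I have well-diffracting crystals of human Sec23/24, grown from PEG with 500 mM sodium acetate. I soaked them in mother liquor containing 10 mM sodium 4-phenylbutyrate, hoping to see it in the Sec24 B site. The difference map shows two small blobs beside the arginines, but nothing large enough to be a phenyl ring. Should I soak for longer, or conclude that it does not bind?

Move the crystals into chloride before drawing any conclusion. Those blobs may well be acetate ions. The B site uses clustered arginines to recognize carboxylates, and it can hold two acetates at the concentration in your drops. Your ligand has only millimolar affinity and is outnumbered fifty to one.

For simple competition, apparent Kd = Kd × (1 + [acetate]/Kd,acetate). A longer soak cannot change that equilibrium. Acetate's affinity is not established, so you cannot calculate how much extra ligand would overcome it either.

Here is what I would do.

1. Examine a map from an unsoaked crystal. If the same blobs appear, they are not your drug. See whether acetate fits them.
2. Prepare a stabilizing solution with NaCl in place of sodium acetate, keeping the PEG, ionic strength and pH the same. If acetate was providing the buffering, add a suitable buffer without carboxylates. Check the additives for other acetate salts.
3. Pass the crystals through several drops with increasing proportions of the new solution, finishing with fresh drops that contain no acetate. Check that they still diffract. If they do not, screen for growth in chloride, using protein stored in chloride.
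4. Soak in the new solution with 4-phenylbutyrate at 10 mM and at higher concentrations if the crystals tolerate it. Recheck the pH.
5. Make the cryoprotectant with chloride as well, and include the ligand, because a weak binder washes out quickly.
6. Collect data from a ligand-free control carried through the same transfers, with NaCl matching the sodium added with the drug.
7. Compare the maps before modelling the ligand. Look for density extending beyond the carboxylate position that appears only with drug.

Chloride does not guarantee an occupied site. To learn whether acetate was the obstacle, compare soaks in both salts at equal ionic strength, each with and without ligand.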